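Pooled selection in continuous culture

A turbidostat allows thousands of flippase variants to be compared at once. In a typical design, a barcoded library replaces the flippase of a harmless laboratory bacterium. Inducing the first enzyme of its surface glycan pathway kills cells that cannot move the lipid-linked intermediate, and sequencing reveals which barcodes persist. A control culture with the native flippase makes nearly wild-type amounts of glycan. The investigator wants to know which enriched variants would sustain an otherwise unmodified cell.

Enrichment demonstrates rescue only at the pathway expression used in the vessel. The control's small deficit in glycan is no measure of the further load that native expression puts on a feeble variant, because the control's flippase is efficient. A majority of enriched variants may fail to transfer, although the fraction is poorly known and must be determined for each system. Deeper sequencing cannot supply it.

Recover the candidates, exclude nonproducers and confirm rescue by retransformation. Compare their glycan per cell mass, colony size and morphology with both wild type and the control strain.

The decisive assay uses a host whose first enzyme is natively regulated. Provide an inducible native flippase at a second site, and express it during construction to avoid selecting suppressors. Insert every candidate at the native flippase locus, keeping the promoter and ribosome-binding site. Plate dilution series with and without inducer, including native and unmutated parental flippases, and score colony size and the uninduced-to-induced count ratio. Delete the second copy from successful strains and verify glycan production. Report pooled enrichment and native-background rescue as separate results.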